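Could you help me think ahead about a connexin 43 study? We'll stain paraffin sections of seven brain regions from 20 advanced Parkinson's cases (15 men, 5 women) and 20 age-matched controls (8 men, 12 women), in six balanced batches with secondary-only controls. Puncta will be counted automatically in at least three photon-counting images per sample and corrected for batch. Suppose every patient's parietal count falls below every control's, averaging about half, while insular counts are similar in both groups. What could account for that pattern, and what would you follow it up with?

The unequal sex composition deserves a look, since men make up 75% of patients and 40% of controls. However, complete separation means that the five female patients fall below the twelve female controls, and the fifteen male patients below the eight male controls. The difference holds within each sex, so that imbalance cannot explain it.

Tissue handling is another candidate, because postmortem delay, agonal state and prolonged fixation can alter Cx43 staining. To produce this result, though, handling would have to separate the groups almost perfectly while sparing the insula of the same brains. That is unlikely unless parietal blocks were sourced or processed differently, which the records can settle. Balanced batches and secondary-only controls likewise make staining variation or background poor explanations.

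Fewer puncta also need not mean proportionally less protein. Cx43 dispersed from junctional plaques could fall below the detection threshold, and fewer or retracted astrocytes would also lower the count. These could be substantial, but they are alternative biological routes to the same finding.

The likeliest reading is a real, regionally selective loss of Cx43 puncta associated with advanced Parkinson's, probably through reduced astrocytic expression or plaque assembly. Follow up with Cx43 immunoblotting and GJA1 RNA measurements in both regions, plus co-staining with ALDH1L1 or SOX9 and GFAP to distinguish astrocyte loss from less Cx43 per cell. Then relate counts to local alpha-synuclein pathology, neuronal loss, dementia and medication, and examine earlier-stage cases to learn whether the change precedes degeneration.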